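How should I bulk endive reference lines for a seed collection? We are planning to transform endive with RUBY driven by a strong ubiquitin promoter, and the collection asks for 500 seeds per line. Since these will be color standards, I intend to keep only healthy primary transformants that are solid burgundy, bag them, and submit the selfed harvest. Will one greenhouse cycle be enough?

Bagging only your darkest plants risks losing the lines. Comparable lettuce transformants can thrive and make yellow pollen while setting hardly any seed. My own suspicion is that making so much pigment drains them. Endive may or may not follow suit.

Grow wild type alongside and wipe its pollen onto the burgundy plants' stigmas, which gets progeny in lettuce. On a few burgundy and green plants, count filled seed from about ten early selfed and ten crossed heads apiece. Keep your paler lines, and set the deposit date from those counts.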